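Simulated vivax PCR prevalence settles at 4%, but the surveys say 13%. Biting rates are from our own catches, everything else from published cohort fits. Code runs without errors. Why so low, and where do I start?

My first suspect is how relapses carried over from the cohort fits. I'd check in this order:

- Published clearance rates often describe one clone's blood-stage episode, so without relapses and overlapping infections, people clear too fast. Match the source model's structure and time units. Single-marker fits can also split long infections into short ones joined by relapses, so take clearance and relapse rates from the same fit, and test longer durations with fewer relapses.
- Your output may omit subpatent or asymptomatic infections. Count everything PCR would detect, for the surveyed ages and season.
- Transmission may be too low, since catches are imprecise and borrowed mosquito survival or infectivity may not apply locally.

To separate these, fix the force of infection at the cohort's estimate. If you can't reproduce that cohort's prevalence, the fault is on the human side. If you can, check mosquito survival, then calibrate mosquito density to 13%, as is standard, and confirm that the implied inoculation rate is plausible.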